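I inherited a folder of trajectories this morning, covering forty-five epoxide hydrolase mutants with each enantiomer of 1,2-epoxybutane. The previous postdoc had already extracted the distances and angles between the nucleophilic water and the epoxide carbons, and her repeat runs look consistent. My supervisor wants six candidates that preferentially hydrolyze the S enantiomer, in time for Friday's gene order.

My first question is what sits on the reacting carbons. A phenyl or something bulky would make me distrust pose counts, since clashes and conjugation at the transition state could overturn them. I would then need DFT cluster calculations of the competing attacks. But this epoxide has a single ethyl substituent, so I have no such reason to escalate. I'll calculate near-attack fractions with identical cutoffs, rank by the S-to-R ratio, and order six leaders that frequently adopt reactive poses. Chiral GC will supply their real selectivities.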